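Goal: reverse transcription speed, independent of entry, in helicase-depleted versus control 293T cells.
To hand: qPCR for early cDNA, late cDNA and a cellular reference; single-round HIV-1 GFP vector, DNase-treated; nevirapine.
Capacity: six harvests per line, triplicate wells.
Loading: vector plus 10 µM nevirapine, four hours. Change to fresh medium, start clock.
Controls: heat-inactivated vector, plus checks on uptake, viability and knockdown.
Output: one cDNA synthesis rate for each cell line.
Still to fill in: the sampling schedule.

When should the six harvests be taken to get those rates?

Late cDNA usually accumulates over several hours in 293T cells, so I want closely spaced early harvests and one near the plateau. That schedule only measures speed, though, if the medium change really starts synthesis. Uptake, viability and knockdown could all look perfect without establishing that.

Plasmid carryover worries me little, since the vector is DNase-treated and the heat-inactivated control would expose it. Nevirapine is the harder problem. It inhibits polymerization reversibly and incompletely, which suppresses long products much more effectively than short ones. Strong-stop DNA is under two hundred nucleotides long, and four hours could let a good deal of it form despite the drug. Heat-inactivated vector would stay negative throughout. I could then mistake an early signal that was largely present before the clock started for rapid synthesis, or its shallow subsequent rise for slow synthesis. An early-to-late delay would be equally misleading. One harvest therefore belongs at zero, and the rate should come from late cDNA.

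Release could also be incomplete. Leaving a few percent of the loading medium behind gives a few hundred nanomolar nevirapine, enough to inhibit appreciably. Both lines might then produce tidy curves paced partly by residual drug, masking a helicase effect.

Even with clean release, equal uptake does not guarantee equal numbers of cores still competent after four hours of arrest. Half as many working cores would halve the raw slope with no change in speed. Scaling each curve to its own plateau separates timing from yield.

It does not separate synthesis from recovery, though. A slow restart would lengthen the half-time just as a slow enzyme would, and none of the controls distinguishes them. I cannot work out the recovery time from the drug's reversibility. As a matter of observation, cDNA synthesis in 293T cells can stay suppressed for hours after a pulse like this ends. The evidence is limited, the cause is unresolved, and rinsing is not an established cure. Comparing the rise after washout with that of an unpulsed infection would show it here, but would use harvests I cannot spare.

The hold is not essential, however. Entry comes before both early and late products, so it largely cancels from the delay between them, and without the drug there is no four-hour head start to spoil that delay.

I would omit nevirapine, bind the vector in the cold, wash, and harvest at 1, 2, 4, 6, 9 and 16 hours after warming. After correcting for cell growth, I would report each line's effective rate as the reciprocal of the delay between half-maximal early and half-maximal late cDNA.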